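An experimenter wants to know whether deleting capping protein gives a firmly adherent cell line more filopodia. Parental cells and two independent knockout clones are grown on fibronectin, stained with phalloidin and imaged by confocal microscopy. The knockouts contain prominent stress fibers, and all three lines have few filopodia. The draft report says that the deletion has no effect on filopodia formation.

**1. Why is the conclusion premature?**

Strong adhesion can conceal the phenotype. Knockout fibroblasts accumulate stress fibers and focal adhesions on fibronectin, yet can form numerous filopodia on less adhesive surfaces. Increased membrane tension is the suggested cause, but it has not been measured. Some cell types escape masking, so this line needs its own test.

**2. Which experiment would decide the matter?**

Grow every line sparsely on uncoated glass and poly-L-lysine, keeping fibronectin for comparison. Hold serum and time after plating constant, and fix gently to retain loose cells. Measure filopodia number and length, subtract the parental mean from each clone's mean within each surface, and compare those differences. An increase that emerges only with weak adhesion means fibronectin was hiding it.

**3. What should be checked before rewriting the report?**

Stain for vinculin, since enlarged adhesions in cells with dense stress fibers and few filopodia support masking. Film the weakly attached cells to confirm that their projections grow outward, because a withdrawing edge leaves similar-looking retraction fibers. Then report each finding with its substrate.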